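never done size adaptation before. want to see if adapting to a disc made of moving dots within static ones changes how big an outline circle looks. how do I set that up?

Adapt on one side of fixation, then flash an outline circle on each side and ask which is bigger. A larger adaptor should make the circle at its location look smaller, and a smaller adaptor should make it look bigger, usually less strongly.

Start with a 3 degree test circle centred 6 degrees from fixation, and adaptors of 4.5 and 2 degrees in separate blocks. Fill the screen with dots about 0.1 degrees wide, at roughly 15 per square degree. Move those inside the disc at 3 degrees per second, changing direction every half second to avoid a motion aftereffect. Keep the boundary fixed, and match density and contrast inside and out. A paused frame should show no disc, which is the quickest check of your stimulus.

Adapt for 60 seconds initially and 5 seconds before each trial. After a 300 ms blank, show both circles for 200 ms. Vary the circle on the unadapted side using two interleaved one-up, one-down staircases of 30 trials each, starting 20% above and below the test size. Fit a psychometric function and express the match as a percentage change from an unadapted baseline, which you should run first. Use a chin rest, and an eye tracker if you have one, because the effect depends on retinal position.

Include a solid luminance disc adaptor as a positive control. Expect shifts of very roughly 5 to 15% there, and probably less from the dots. Each block takes about eight minutes, so two sessions with a few minutes between blocks will cover it. Pilot on yourself, then try eight to ten people, counterbalancing side and order.

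If only the solid disc works, test with motion-defined discs too. An effect there would suggest that the dots do cause size adaptation, but that it transfers poorly to outlines. Before settling on that, try the outlines on a field of static dots, with a new baseline. Switching from a textured to a blank background can weaken tilt aftereffects, though it's uncertain whether that holds for size.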